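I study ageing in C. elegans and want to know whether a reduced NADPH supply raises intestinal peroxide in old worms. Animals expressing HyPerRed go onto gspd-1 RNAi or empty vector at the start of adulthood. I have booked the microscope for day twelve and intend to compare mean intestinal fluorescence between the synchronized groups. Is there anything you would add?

I would add earlier ages and a test of sensor function at each one. A long-running redox defect can darken the sensor more than ageing does, so your most stressed worms could appear to contain the least peroxide. Synchronization cannot correct that. Support for this comes from limited observations in flies, so check it directly in worms.

Image both groups on days two, five, eight and twelve. Include sensorless worms matched for age and RNAi, because gut autofluorescence changes. Add an insensitive reference fluorophore if possible.

At every age, expose dissected, permeabilized intestines from both groups to 600 µM peroxide and then 10 mM pyruvate, adjusting these fly larval doses as needed. Fluorescence should rise and then fall. Check pH separately. Compare only ages at which both groups are visible and responsive, and tally dark animals per group as unmeasurable.

Also fix day-twelve siblings and stain for 4-hydroxynonenal, normalized to a stable structural stain in the same intestinal region. That assesses lipid damage even if peroxide can no longer be measured.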